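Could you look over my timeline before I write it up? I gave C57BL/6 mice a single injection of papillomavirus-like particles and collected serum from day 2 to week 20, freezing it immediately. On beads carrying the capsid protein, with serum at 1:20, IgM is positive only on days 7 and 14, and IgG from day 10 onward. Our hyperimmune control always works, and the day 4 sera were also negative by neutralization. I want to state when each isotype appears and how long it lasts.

I would hold off, because both ends of that IgM window may be wrong, and IgG may start sooner. Your sera still contain working complement, which appears to shield captured antibody from the detection reagent. A two- to tenfold reduction would remove the faint beginning and tail of a response while leaving your hyperimmune control positive. Neutralization can be less sensitive than binding, so it does not settle day 4.

1. **Heat paired aliquots.** Choose early, peak, late and preimmune sera. Keep part of each untreated and incubate the rest, before dilution, at 56°C for 30 minutes. Extra heating can harm IgM.
2. **Titrate them together.** Read each isotype at 1:20, 1:40, 1:80 and 1:160. Dilution alone may restore your strong IgG and still miss faint IgM.
3. **Compare the medians.** Interference is suggested by a heated-over-untreated fluorescence ratio clearly beyond the preimmune ratio, or by untreated signal that grows as you dilute.
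4. **Reset the cutoffs.** Take the mean plus three standard deviations of about 25 negative sera, matching treatment, isotype and dilution. Expect heated cutoffs to be somewhat higher.
5. **Inspect the controls.** Heated curves should descend steadily, and antigen-free beads should sit near background.
6. **Test the explanation.** Supplement heated serum with guinea pig complement, about 4 units per 240 µL of diluted sample. Signal should fall back. Reheating this control should restore IgG, although IgM may not return.
7. **Repeat the timeline.** Use one condition for every bleed, chosen for the clearest gap between weak positives and negatives. Try heated serum at 1:20 first.

Support for this comes from limited mouse work, and other groups' experience varies, so retain heating only if your own pairs show a clearer gap without antibody damage. Give the first and last positive bleeds for each isotype, and describe the remainder as not detected under your assay conditions.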